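A cell biologist naturally assumes that a surface protein will accept a biotin label applied from outside. Mouse TMC1, however, labels weakly even when it reaches the surface, probably because its reactive lysines are tucked away or tied up.

Similarly, the immune receptor Siglec-1 grips sugars on its own cell, hiding it from one antibody. Removing the sugars brightens staining as though more receptor had appeared. Both measurements depend on exposure as well as amount.

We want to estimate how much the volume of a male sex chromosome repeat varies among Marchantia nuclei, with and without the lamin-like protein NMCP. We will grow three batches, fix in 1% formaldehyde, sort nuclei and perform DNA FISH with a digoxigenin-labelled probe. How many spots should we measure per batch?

Sampling by visible label favours accessible targets, because hidden ones never enter the count.

- The repeat corresponds to TMC1 or Siglec-1.
- The probe corresponds to biotin or antibody.
- Crosslinks probably supply the concealment.

Routine fixation can leave NMCP knockout nuclei blank while wild type works. Any remaining spots might exclude the most altered nuclei, understating variation however many we measured.

Settle fixation before sample size. Start at 0.1% formaldehyde, which recovers the mutant signal, and pilot 0.3% and 1% alongside it in both genotypes. Choose one concentration with intact nuclei and high, comparable detection. Calculate the number of spots from the variation at that concentration, and report detection rates beside the volumes.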